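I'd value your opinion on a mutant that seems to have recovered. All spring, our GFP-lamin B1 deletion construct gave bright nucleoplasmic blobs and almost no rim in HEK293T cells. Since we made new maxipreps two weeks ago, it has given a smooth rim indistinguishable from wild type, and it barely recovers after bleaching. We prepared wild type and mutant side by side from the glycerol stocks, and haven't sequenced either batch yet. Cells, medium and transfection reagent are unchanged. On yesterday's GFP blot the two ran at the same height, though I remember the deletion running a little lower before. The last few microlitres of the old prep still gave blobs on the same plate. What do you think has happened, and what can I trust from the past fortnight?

Your new mutant maxiprep is almost certainly wild-type plasmid. The smooth, stable rim and the lost size shift both fit, and the old prep giving blobs on the same plate rules out a change in the cells. Most likely, a tube was swapped or the same stock was used twice during the parallel preps. Next comes a mislabelled or mixed glycerol stock, particularly if the spring DNA came from the original colony. A true deletion will not realistically revert.

Save the remaining old prep, and transform about 1 µl today, since it may be your only correct copy. Send both new preps for whole-plasmid sequencing, along with a miniprep from that transformation. For a same-day answer, run PCR across the deletion on both new preps and a dilution of the old one, using a short amplicon and a 2% gel if the deletion is small. Two bands would suggest a mixture. A straight swap is unlikely if your new wild type also gives a normal rim.

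Streak out the mutant glycerol stock too, and test six to eight colonies. If all carry the deletion, the mistake happened during the prep. If any are wild type, replace the stock. Either way, make the next maxiprep from a single sequenced colony, on its own, and confirm the blobs and lower band beside wild type. Should the new prep unexpectedly carry the deletion, check the rest of its sequence and compare equal DNA doses, since aggregation depends on expression level.

Set aside every result from the new mutant prep, including the photobleaching and blot, and any comparison that depends on it. The wild-type data should stand once that prep is verified, as should anything done with the old DNA. I would repeat the mutant experiments rather than relabel them as extra wild-type replicates. The spring results are probably sound, pending the old plasmid's sequence. Warn anyone who has had an aliquot of the new batch.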